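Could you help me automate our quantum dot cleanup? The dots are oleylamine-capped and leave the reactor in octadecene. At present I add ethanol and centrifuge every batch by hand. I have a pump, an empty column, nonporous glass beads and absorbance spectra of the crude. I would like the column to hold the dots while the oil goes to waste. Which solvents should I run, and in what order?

Use octadecyl-silanized beads, condition them with methanol, and load the crude together with methanol. Because octadecene and methanol form two phases, the oil coats the beads and holds the dots there. Loading in ethanol would capture less, since precipitated dots do not stick on their own.

Wash with about two elution volumes of methanol, one volume being what clears 99.5% of a dye pulse. Only then apply about half a volume of ethanol, the stronger extractant, stopping early if fluorescence reaches the outlet. Release the dots with hexane.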